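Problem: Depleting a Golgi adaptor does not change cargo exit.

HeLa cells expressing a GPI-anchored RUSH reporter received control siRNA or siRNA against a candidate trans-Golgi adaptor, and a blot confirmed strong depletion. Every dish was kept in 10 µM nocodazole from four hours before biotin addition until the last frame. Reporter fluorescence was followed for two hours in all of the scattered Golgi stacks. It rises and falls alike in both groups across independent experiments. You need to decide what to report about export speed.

Fit each decline from its peak with F(t) = A·exp(−t/τ) + C and compare τ between groups. That usual analysis is appropriate here. Matching curves can mislead when microtubules are intact, because microtubule-dependent tubules may empty the Golgi even after sorting fails. These cells spent the whole recording in nocodazole, and their stacks were scattered, so that route was already closed. Report τ(depleted)/τ(control) with its uncertainty across experiments, and conclude that this degree of depletion did not detectably slow the reporter's export under these conditions.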